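A band can appear on a DNA footprinting gel exactly where a gap was expected. The thymine replacement aminoallyl-dU is cut in reactions intended for guanine and adenine, by a mechanism that remains unknown. Anyone counting bands without allowing for it misnumbers the positions.

A similar surprise awaits chemists who remove a protecting group with hydrochloric acid. A very electron-rich ring can shed its bromine or take up chlorine, probably through reversed bromination, and proton NMR may overlook the chlorinated product. These cases share a pattern: the procedure makes something missing from the analyst's list of possibilities.

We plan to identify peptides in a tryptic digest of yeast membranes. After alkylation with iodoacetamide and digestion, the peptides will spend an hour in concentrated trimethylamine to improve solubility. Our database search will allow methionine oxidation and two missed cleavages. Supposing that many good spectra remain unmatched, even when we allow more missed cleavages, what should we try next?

The search assumes that the last treatment leaves every mass unchanged. Anything newly made there will go unrecognised.

- The trimethylamine soak corresponds to the cleavage reactions and the acid.
- Peptide N-termini correspond to the substitute base and the brominated ring.
- Unmatched spectra correspond to the unexpected bands and the chlorinated impurity.

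Unmodified peptides would be undercounted, and their derivatives discarded or assigned to the wrong sequences.

The particular thing to test is formaldehyde, which even fresh or distilled trimethylamine can contain. Search again with +12.000 Da as a variable N-terminal modification, and look for shifted b ions with unchanged y ions. Then prepare another portion, first giving the trimethylamine solution 7–9 mol% n-propylamine and 20 minutes at room temperature. Include untreated-base and no-base controls. If the +12 forms arise only with untreated base, pretreat it for all further digests.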